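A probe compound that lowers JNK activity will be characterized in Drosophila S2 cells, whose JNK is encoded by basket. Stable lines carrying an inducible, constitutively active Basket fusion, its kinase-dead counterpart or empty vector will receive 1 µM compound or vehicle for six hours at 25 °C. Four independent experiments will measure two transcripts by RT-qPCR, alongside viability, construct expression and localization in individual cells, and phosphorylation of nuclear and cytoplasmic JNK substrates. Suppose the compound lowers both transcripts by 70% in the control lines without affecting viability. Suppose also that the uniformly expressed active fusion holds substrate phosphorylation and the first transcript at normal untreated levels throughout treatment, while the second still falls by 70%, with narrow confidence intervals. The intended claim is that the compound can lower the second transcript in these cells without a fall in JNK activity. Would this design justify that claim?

The claim depends on JNK activity really being maintained in the cells where the second transcript falls. A constitutively active kinase can still be inhibited by a compound, so expression of the fusion alone would not persuade me. Here, however, substrate phosphorylation stays normal throughout treatment, which also excludes an early dip with lasting effects. The rescued first transcript shows that this activity is sufficient to support a downstream response.

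Could the averages conceal cells that are not rescued? Stable S2 populations are often mixed, and a few strong expressers could supply normal average phosphorylation while the rest lose a transcript. But expression has been examined in individual cells and is uniform. The fusion could also be active in the wrong compartment, except that localization is checked and both nuclear and cytoplasmic substrates remain phosphorylated. Excessive signaling is similarly unlikely to be repressing the transcript, because phosphorylation sits at normal untreated levels.

Cell death does not fit the unchanged viability, and a general collapse of transcription or a shifting qPCR reference would not readily explain why the first transcript returns to normal only with active kinase. The kinase-dead and empty-vector lines cover the effects of induction and of the extra protein. With four independent experiments and narrow intervals, the same 70% fall with and without rescue leaves little room for a substantial partial recovery.

I can still imagine a particular substrate that only endogenous Basket reaches, since no experiment measures every substrate. Nothing here points to one, though, and it would have to account for the entire effect while every measured JNK output was restored. That is too remote to warrant more experiments for a claim this limited, which names no alternative target and does not say that JNK never regulates the gene.

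Given these results, I would be confident in concluding that the compound can lower the second transcript in these cells without a fall in JNK activity. I would run the design as it stands.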